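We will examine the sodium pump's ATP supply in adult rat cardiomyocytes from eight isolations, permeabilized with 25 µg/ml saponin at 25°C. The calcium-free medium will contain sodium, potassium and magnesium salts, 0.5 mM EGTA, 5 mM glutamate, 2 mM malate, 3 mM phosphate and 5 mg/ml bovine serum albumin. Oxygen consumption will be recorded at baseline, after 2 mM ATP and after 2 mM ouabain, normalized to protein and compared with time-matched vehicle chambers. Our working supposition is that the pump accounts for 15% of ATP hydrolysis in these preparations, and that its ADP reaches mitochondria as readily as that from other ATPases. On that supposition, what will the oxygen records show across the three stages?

Ouabain at 2 mM looks high, but the rat's predominant α1 pump isoform is resistant and needs millimolar concentrations for near-complete inhibition. Could that dose also impair respiration? Ouabain harms mitochondria in intact myocytes mainly through sodium accumulation and subsequent calcium overload. Here the sarcolemma is permeable, the bath fixes sodium, and calcium-free medium with EGTA prevents overload. With that route closed, a fall relative to vehicle can reasonably be read as lost ADP production by the pump.

Baseline oxygen consumption will be low, because substrates and phosphate are present but ADP is scarce. Adding ATP will raise it, probably severalfold, as endogenous ATPases supply ADP. Ouabain will then remove about 15% of the ATP-stimulated increment, given roughly proportional coupling, leaving respiration well above baseline. Illustrative rates would be 20, 80 and 71 units, with vehicle chambers staying near 80.

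For each isolation, we will divide the vehicle-corrected fall by the ATP-stimulated increment. A mean near 0.15 is what equal mitochondrial access for the pump's ADP predicts.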